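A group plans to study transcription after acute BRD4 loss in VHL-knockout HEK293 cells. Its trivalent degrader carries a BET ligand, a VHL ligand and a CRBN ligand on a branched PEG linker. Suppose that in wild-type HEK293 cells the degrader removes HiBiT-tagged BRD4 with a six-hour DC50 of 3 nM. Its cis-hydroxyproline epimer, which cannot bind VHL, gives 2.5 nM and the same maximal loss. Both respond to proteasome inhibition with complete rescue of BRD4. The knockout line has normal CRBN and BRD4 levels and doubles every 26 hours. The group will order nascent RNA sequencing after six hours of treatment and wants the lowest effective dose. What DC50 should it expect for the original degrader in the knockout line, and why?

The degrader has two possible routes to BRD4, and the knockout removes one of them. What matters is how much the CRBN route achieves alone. The epimer shows that CRBN can support degradation, but does its potency carry over to the parent? A DC50 refers to the concentration in the medium, so it combines how much compound gets inside with how well that compound works once there.

Changing the hydroxyproline configuration could affect both. It removes VHL binding, and it may also change conformation, internal hydrogen bonding and hence cell entry, even though the mass is identical. If the epimer reaches higher levels inside, its CRBN arm could hide the loss of a substantial VHL contribution. The knockout would give the parent no such compensation. This is a risk, and two similar DC50 values cannot tell me whether it applies or how large it is.

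Separating the effects means keeping the molecule fixed and removing the ligase, which the group can easily do because it already has the line.

My answer is that the knockout DC50 is undetermined and may be many times higher than 3 nM. I would set the sequencing dose from a six-hour BRD4 titration of the parent in those cells, spanning roughly 1 nM to 3 µM, and take the lowest concentration giving full depletion. I have high confidence in that approach and little in any numerical forecast.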